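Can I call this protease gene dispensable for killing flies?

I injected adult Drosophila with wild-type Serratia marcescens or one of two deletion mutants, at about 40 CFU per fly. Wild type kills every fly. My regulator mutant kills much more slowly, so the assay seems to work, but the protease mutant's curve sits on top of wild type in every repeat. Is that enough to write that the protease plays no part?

First lower the dose in threefold steps until about 5–10% of flies survive wild type. Compare the strains there and at threefold more, using log-rank tests and plating to confirm matching doses. Even a few dozen cells can saturate this assay, probably because a mildly weakened mutant still overwhelms the fly. Your regulator mutant shows only that you can detect large defects, and repeats share the same blind spot. Evidence for this effect is limited, so let your titration decide. Until then, write "no difference was detected at 40 CFU."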